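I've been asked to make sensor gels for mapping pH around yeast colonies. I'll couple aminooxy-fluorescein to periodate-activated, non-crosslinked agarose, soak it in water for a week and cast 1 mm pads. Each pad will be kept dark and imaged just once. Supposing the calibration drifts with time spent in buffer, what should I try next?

Photobleaching is the obvious suspect, but a single exposure per pad can't explain a trend with soaking time.

I'm more doubtful about treating whatever survives a wash as attached. A solid can hold a loose compound through days of rinsing and then lose it gradually in use. Agarose probably retains fluorescein in this way, and because periodate activates only chain ends, a little residue rivals the bound dye. My pads would dim as it left, and I'd mistake that for acidification.

Another week of water won't cure this, as about a fifth of the signal can remain mobile after three. I'll instead dissolve the rinsed agarose in DMSO, using 20 mL per 150 mg dry mass, precipitate it with acetone and soak it overnight in 200 mL acetone. That treatment leaves no detectable mobile fluorescein. To confirm it for my batch, I'll dry and recast it, photobleach several spots and watch for recovery, following one for 1–2 hours. If they refill, I'll repeat the purification, even if the washes are blank.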